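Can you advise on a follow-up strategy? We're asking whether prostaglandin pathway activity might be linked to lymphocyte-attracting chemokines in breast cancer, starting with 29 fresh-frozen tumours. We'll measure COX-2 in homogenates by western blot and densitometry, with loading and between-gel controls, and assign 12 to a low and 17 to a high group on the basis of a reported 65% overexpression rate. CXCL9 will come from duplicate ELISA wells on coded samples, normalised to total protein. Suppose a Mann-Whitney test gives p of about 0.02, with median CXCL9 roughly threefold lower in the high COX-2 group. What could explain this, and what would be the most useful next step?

A threefold difference at that p value would be reasonable evidence of an inverse association, though its size is imprecise with 29 tumours. The cutoff is somewhat arbitrary (65% would give 19 high tumours, not 17), but if fixed before unblinding it would tend to blur a relationship rather than create one. A Spearman correlation on the continuous values avoids it.

One plausible explanation is that COX-2-derived prostaglandin E2 suppresses interferon gamma-induced CXCL9. It could also act indirectly, by reducing interferon production from T and NK cells. Alternatively, high COX-2 tumours may differ in subtype or in stromal and immune content. Homogenates cannot separate these possibilities, and a larger cohort alone would not establish causation.

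The most useful next step is therefore to perturb the pathway. Stimulate breast cancer cells with interferon gamma, with and without prostaglandin E2, and separately inhibit or knock down COX-2 in a line that expresses it, checking viability. If prostaglandin E2 lowers CXCL9, while COX-2 blockade raises it and add-back reverses that rise, you have support for direct regulation.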